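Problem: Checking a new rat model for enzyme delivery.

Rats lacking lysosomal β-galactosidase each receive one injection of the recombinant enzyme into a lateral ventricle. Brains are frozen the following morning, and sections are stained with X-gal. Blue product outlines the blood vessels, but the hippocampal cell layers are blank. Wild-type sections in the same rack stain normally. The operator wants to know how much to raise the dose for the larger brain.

Keep the dose as it is and collect later. In mice, expect staining to stay mainly around vessels through the first day and to appear in hippocampal neurons at about 48 hours. Cerebrospinal fluid turns over quickly, but that says little about how long neurons need to accumulate enzyme. A next-morning brain can look negative even when delivery is working.

The mouse timing rests on thin evidence and may not carry over to rats, so run a pilot.

1. Inject the same dose and collect at 48, 72 and 96 hours.
2. Stain untreated deficient rats for background and wild-type rats for the normal neuronal pattern.
3. Score neuronal layers, including CA3, apart from vessels.
4. Adopt a time at which neurons clearly exceed background. Reconsider the dose only if the later brains also lack neuronal staining.

Waiting probably sacrifices little. The fraction of internalized activity left after time t is 2^(−t/H), where H is the intracellular half-life. The fibroblast value of about nine days leaves roughly three quarters after four days, although rat neurons may differ.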